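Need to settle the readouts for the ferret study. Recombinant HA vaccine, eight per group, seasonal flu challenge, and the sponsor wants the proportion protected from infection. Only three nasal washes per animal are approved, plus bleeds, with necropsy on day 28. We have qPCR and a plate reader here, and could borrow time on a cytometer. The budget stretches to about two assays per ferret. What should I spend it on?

I'd spend it on matrix gene RT-qPCR of the nasal washes and an influenza nucleoprotein (NP) antibody ELISA on paired sera. Your vaccine contains only HA, so NP seroconversion reveals infection even when three washes miss the shedding. HAI can't do that cleanly because the vaccine itself raises titres.

Take washes on days 2, 4 and 6, since day 1 positives can be leftover inoculum. Run serum from just before challenge and day 28 side by side. For an influenza A challenge, a multispecies competitive NP kit is convenient, but check it with known positive and negative ferret sera. Influenza B needs its own NP antigen and primers.

Define protection in advance as no NP seroconversion and no wash above a set RNA threshold. Count either as infection, because a brief infection may raise little antibody. Freeze spare wash at -80°C, so you can have TCID50s run if the sponsor later wants infectious titres. I'd skip the cytometer, which is more useful for mechanism.

Warn the sponsor that HA vaccines often reduce shedding without preventing infection, so viral load should be a secondary endpoint. Eight per group also gives a rough estimate: four protected out of eight has an exact 95% confidence interval of about 16 to 84%.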